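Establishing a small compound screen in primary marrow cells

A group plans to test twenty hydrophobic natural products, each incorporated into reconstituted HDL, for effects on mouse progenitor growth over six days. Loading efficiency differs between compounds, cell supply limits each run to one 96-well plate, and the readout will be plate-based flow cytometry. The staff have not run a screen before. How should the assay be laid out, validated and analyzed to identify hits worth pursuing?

Screen each compound at one concentration in triplicate, compare it with empty rHDL, and repeat on three independent cell preparations. Empty apoA-I/phospholipid disks can themselves raise total and LSK counts in serum and SCF, so unequal loading could otherwise create false hits. The effect may differ in other media, so measure it in yours.

Measure incorporated compound by HPLC or absorbance after removing free material. Dose by that measurement, starting around 1 µM, and top up with empty particles so that every treated well receives the same carrier dose. Poor loaders may need a lower, recorded concentration.

- Fill the outer wells with PBS and split the library across two runs. Each plate then holds ten compounds in triplicate, twelve empty rHDL wells, and six each of buffer, a growth stimulator and an inhibitor, in randomized positions.
- Seed about 1,000 sorted LSK cells in 200 µL with SCF and TPO, keeping one medium and serum lot. Added IL-3 and low-dose staurosporine are reasonable stimulatory and inhibitory controls.
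- On day six, stain in the plate for viability, lineage, Sca-1 and c-Kit. Add counting beads and mix before acquisition to obtain absolute live and LSK counts.

Before screening, run a six-day control plate with an empty rHDL titration, roughly 1 to 50 µg/mL protein, and choose a dose with little effect, or one that leaves room to detect further growth. Confirm that cells are still growing on day six. Aim for control CVs below 20% and a Z-prime near 0.5, although somewhat lower is workable with replication. Check loaded particles for endotoxin and unstained treated cells for fluorescence, which is common with natural products.

Analyze log fold changes against each plate's empty rHDL median, treating cell preparations as the replicates. A sensible hit threshold is a 1.5-fold change that exceeds three robust standard deviations of the controls and repeats in at least two runs. Flag toxic compounds separately.

Retest hits as fresh preparations over six to eight doses at constant carrier, alongside free compound in DMSO. Prioritize those that also change colony output, since surface markers drift in culture.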